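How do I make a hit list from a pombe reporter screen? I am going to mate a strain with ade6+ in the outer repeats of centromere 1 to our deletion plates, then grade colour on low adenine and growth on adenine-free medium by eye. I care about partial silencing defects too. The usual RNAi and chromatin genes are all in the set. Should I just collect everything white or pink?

Shortlist by growth without adenine, taking the strongest two of four classes regardless of colour. White colonies and strong growers find severe defects about equally well, but middling growth is richer in known silencing genes than pinkness is. A colour list means almost twice the strains with no more known genes.

Check this on your plates by dividing known genes by strains for each class of both readouts. Extend the list until known genes stop appearing, and make sure it includes mild ones. Unless colour wins that comparison, take the growers to RT-qPCR for native centromeric transcripts.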